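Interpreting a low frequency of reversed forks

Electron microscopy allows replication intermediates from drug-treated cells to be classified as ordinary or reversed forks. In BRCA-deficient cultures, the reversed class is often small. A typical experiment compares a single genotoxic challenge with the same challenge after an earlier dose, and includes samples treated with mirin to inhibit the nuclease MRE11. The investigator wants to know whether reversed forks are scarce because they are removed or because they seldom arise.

Recovery with mirin cannot decide this alone. Prior damage can promote PRIMPOL repriming, which competes with reversal. Mirin reduces the detectable gaps left by this pathway and may redirect forks, so it can restore reversal even where extensive degradation is absent.

Two measurements matter most. First, assay nascent-strand loss with DNA fibers under matching treatments, using challenge alone as the positive control. Second, compare both dosing schedules without mirin in BRCA-proficient cells, preferably isogenic. Their reversed forks are protected, so a decline reflects formation. Allow enough replicates for a modest change.

Support these measurements by scoring daughter-arm gaps away from the junction and confirming them with S1 nuclease. If repriming is responsible, PRIMPOL depletion should restore degradation in pre-dosed deficient cells, while overexpression should add gaps and suppress reversal in proficient cells.

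Infer degradation when mirin rescues both short tracts and low reversal. Infer suppressed formation when tracts are intact, gaps increase and protected cells show less reversal. Fibers cannot exclude short resection, few lines have been examined, and mirin may merely limit gap enlargement.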